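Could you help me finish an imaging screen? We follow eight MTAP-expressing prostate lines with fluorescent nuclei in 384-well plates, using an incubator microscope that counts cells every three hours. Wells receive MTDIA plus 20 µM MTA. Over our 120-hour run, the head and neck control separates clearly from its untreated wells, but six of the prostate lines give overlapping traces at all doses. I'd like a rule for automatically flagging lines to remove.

The usual rule would remove any line whose traces overlap while the positive control responds, but that would also remove slow responders. Frequent imaging still covers only five days, and a line unaffected then can show a nanomolar IC50 a week later. Temporary compensation through increased MTAP is one possible, unproven reason.

1. Book the microscope for at least 288 hours. Use a format you can passage, because confluent controls will conceal inhibition.
2. Combine a broad titration starting around 1 nM with 0, 10 and 20 µM MTA, including wells without inhibitor. Exchange the dosed medium every two days.
3. Expand into larger wells every four days, checking viability in an aliquot and logging the fraction carried forward.
4. At 96, 192 and 288 hours, divide whole-well live counts by the cumulative fraction carried forward. Normalize to matching MTA-only wells and interpolate the dose giving 0.5.
5. Repeat erratic series and prolong those whose IC50 keeps decreasing.

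Have the software attach time and MTA concentration to each estimate, and permit removal only after an entirely flat course.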